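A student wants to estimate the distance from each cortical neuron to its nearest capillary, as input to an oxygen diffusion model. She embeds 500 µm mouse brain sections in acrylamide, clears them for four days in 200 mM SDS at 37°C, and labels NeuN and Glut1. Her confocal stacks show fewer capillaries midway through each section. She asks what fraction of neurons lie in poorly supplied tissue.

**Can she calculate that fraction yet?**

No. Unlabeled capillaries would inflate her distances. Labeling depth is best after one to two days of clearing and declines by three, probably through epitope damage.

**Would clearing longer recover the missing vessels?**

It would probably lose more, however transparent the sections became.

**What should she do before modeling?**

Because findings vary between laboratories, she should clear fresh sections for one, two and three days, stain overnight, and plot background-subtracted signal against depth. She should measure distances using whichever duration keeps both markers bright deepest.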